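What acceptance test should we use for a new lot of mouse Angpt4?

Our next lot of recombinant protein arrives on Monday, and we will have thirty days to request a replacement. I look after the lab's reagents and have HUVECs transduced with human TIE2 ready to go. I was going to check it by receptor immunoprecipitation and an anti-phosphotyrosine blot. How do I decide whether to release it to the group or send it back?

Base acceptance on junctional staining. Active mouse Angpt4 produces only a modest signal on the blot you describe, so you could end up returning perfectly usable protein.

Treat confluent cells with the new lot at 500 ng/ml for an hour, with buffer-only and ANGPT1 wells beside them. Immunolabel total TIE2 and its phospho-Tyr992 form. Across repeat runs, take confocal pictures of randomly chosen cells and mark out a few hundred cell-cell borders for each treatment. Working Angpt4 raises the ratio of phosphorylated to total receptor there above the buffer value. Expect scattered spots, with plenty of TIE2 remaining unphosphorylated.

Also blot spare cultures with the same phospho-Tyr992 antibody. It might serve for future lots, but you will only know by trying it.

If both tests are blank and ANGPT1 responds, give HUVEC spheroids in fibrin 500 ng/ml for 24 hours, omitting aprotinin and keeping both controls. Release the lot if it raises the junctional ratio or causes lumen enlargement that TIE2 knockdown suppresses. If it fails throughout while ANGPT1 works, request the replacement.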